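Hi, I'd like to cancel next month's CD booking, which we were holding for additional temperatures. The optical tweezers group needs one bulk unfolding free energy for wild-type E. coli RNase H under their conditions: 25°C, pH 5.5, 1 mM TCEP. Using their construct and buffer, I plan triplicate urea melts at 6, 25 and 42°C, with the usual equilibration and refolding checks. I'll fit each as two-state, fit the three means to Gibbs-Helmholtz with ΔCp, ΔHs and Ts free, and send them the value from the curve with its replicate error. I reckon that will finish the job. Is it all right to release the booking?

Three temperatures and three free parameters leave no residual degrees of freedom, which would ordinarily argue for keeping the booking. The Gibbs-Helmholtz curve will pass through all three means, so its fit cannot test the model, and ΔCp, ΔHs and Ts may be poorly determined.

However, the requested quantity is the free energy at 25°C, which is one of the measured temperatures. The curve will simply return that mean, and the replicate error at 25°C is the appropriate error for it. Even a biased result at 6 or 42°C would not move it. Additional temperatures would mainly improve parameters that nobody has requested.

The remaining question is whether the 25°C measurement could itself mislead. RNase H folds through a partly structured intermediate, which could lower an apparent two-state free energy if it accumulated at equilibrium. For the wild-type protein near pH 5.5, though, it is sparsely populated, and two-state analysis of CD melts is a good approximation. Cysteine oxidation is a small concern with TCEP present, while slow equilibration and irreversibility are covered by the planned checks. Matching the construct and buffer removes the main sources of disagreement between laboratories. Linear extrapolation to zero urea carries some model uncertainty beyond the replicate error, but melts at other temperatures would not remove it.

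The plan is very likely to finish the job, so it is all right to release the booking and send the 25°C value with its replicate error.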